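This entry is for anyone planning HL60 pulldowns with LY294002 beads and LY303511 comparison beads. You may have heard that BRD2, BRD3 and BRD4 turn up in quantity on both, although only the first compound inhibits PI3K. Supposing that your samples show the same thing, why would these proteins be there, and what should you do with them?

These three BET proteins are the most abundant proteins on both matrices in HL60 extracts. BRD4 is there because each compound binds its first bromodomain, an interaction that needs no PI3K inhibition. I-BET151 blocks capture on LY294002 beads, and ATP does not.

1. Measure background on beads with no ligand. Subtracting the LY303511 sample would throw away real binders.
2. Retain the trio even if CDK9 is detected. A partner's presence doesn't show which protein touches the ligand.
3. Treat separate aliquots of one extract with vehicle, saturating I-BET151 or MgATP before capture. Free LY294002 alone is insufficient, since partners leave with their targets.
4. Blot for BRD4, BRD2 and any suspected partner kinase. Direct binding is supported when I-BET151 removes only the BET proteins and MgATP removes only the kinase.
5. To locate the site, run competitor dose series and then BRD4 mutants. Y97A in the first bromodomain abolishes capture by both ligands, whereas Y390A in the second does not.
6. Log BRD4 as a known direct binder of these compounds. Log BRD2 and BRD3 as putative direct binders, with indirect capture still possible, until step 4 is complete.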